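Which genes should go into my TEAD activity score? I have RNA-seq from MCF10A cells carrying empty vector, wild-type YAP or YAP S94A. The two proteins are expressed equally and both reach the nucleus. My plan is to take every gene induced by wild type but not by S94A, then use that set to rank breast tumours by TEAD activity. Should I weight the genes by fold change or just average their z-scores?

First rebuild the gene set by depleting TEAD in cells expressing wild-type YAP. Membership matters more than weighting. S94A also weakens YAP's association with serum response factor (SRF), and it can abolish responses, such as IL6 induction, that TEAD loss increases. Some of your genes could therefore point the wrong way.

Knock down all expressed TEAD paralogs together, and sequence vector and YAP cells with control or TEAD shRNA. CYR61 and ANKRD1 must fall for the test to count. CTGF won't do, since it responds to both factors.

For each clearly induced gene, use normalized, unlogged expression to calculate (YAP − vector under knockdown) / (YAP − vector under control shRNA). Keep genes near zero, provided the cells are healthy and a shifted baseline isn't responsible. Drop those near or above one, and flag intermediate values as partial dependence or incomplete knockdown. Confirm with shRNA-resistant TEAD, then average the z-scores.

Evidence for the SRF route is limited to basal-type mammary cells, so check your set in a luminal line before scoring luminal tumours.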